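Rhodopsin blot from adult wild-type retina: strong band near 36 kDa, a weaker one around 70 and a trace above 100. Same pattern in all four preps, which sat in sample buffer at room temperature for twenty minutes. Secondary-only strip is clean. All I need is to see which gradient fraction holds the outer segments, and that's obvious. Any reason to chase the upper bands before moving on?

No, move on. Those are almost certainly rhodopsin dimer and trimer, which form readily in SDS even at room temperature, and they don't change which fraction holds your outer segments. Label them as presumed oligomers and keep leaving the samples unboiled, since heat worsens the aggregation.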